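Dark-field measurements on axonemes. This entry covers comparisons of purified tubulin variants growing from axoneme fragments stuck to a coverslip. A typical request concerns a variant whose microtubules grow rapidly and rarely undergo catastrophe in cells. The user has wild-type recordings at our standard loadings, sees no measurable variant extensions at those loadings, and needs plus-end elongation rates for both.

Most people would first add more protein, but that worsens any assembly in solution.

1. Dilute the pure variant to well below wild type's working range, because it may elongate measurably only there.
2. Fit rate against concentration and compare slopes, since this requires no shared loading.
3. If every dilution fails, compare a 1:1 variant and wild-type mixture against wild type at equal totals, so only composition differs. Repeat independently, as this fallback is little tested.
4. Use totals whose wild-type half fails alone, so growth demonstrates the variant's contribution.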